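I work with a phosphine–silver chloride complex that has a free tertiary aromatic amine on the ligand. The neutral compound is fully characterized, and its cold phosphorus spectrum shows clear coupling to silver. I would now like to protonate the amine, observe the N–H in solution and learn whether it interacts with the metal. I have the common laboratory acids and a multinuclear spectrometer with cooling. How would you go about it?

The decision that matters most is to use HCl. A weakly coordinating anion seems safer, but triflic acid can expel silver as solid AgCl even when cold, leaving protonated phosphine. HBF₄ is untested but probably does likewise, and acetic acid is likely too weak. Chloride apparently adds to silver, producing a soluble ammonium dichloroargentate zwitterion with its Ag–P bond intact.

1. Dissolve about 10 mg in CD₂Cl₂ and take ¹H and ³¹P references at −70 °C.
2. With the tube in a dry ice bath, add one equivalent of 4 M HCl in dioxane, or 0.25 µL per µmol. A little concentrated aqueous HCl also serves, so strict drying is needless.
3. Transfer it cold and measure at −70 °C. Some starting complex may remain.
4. If the new phosphorus resonance lacks structure, raise the temperature to −60 °C and then −50 °C to reveal a broad doublet. Breadth alone does not imply silver loss. Stop there, because slow decomposition is expected above this.
5. Look for an N–H around 10 ppm and any N-methyl signal moving roughly 1 ppm downfield. Confirm the N–H by ¹H–¹⁵N HSQC.
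6. Verify bound silver. Expect ³¹P to move roughly 10 ppm upfield and the Ag–P coupling to shrink by about a quarter, to around 500 Hz. The two isotope doublets may merge.
7. Exclude phosphonium, which gives a proton doublet between about 6 and 7 ppm with nearly the same splitting. Proton decoupling collapses its ³¹P signal to a singlet but leaves silver coupling intact.
8. If your probe permits, step the ¹⁰⁹Ag decoupling frequency while observing ³¹P. A silver shift a few hundred ppm downfield of the starting value supports the dichloride.

This guidance derives from one ligand, and the dichloride assignment depends on computed NMR parameters, so establish your own temperature window. More basic amines may tolerate other acids. You will not obtain the simple AgCl cation, and a downfield N–H cannot tell you whether the proton hydrogen bonds to silver or to chloride.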